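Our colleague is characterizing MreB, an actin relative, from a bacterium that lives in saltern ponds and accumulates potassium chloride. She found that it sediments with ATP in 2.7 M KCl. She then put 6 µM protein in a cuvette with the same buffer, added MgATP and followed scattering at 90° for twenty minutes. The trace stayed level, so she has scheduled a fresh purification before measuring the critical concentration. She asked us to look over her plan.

Keep the current preparation for now. A halophilic actin can form sedimentable polymer without measurable scattering, and a new batch might behave identically. The most useful change is to add a crowding agent, which probably collects short or unstable filaments into bright bundles. That explanation is untested, and the approach comes from a single archaeal protein, so this MreB needs its own pilot.

She should prepare her most concentrated sample with and without 17.6% PEG 8000, add 3 mM MgATP and allow three hours at 37 °C. Each condition needs an ADP partner and a blank lacking protein. Because PEG can bring KCl out of solution, she should inspect for crystals and record the final salt concentration. She can then adjust PEG until ATP responds clearly while ADP stays near background.

Next, she should read a dilution series at 315 nm, confirm later that it has plateaued, subtract matching blanks and fit I = b + m·max(0, C − Cc), with C as total protein. Crowding may move Cc, so she should report it beside a PEG-free pelleting estimate and call both apparent.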